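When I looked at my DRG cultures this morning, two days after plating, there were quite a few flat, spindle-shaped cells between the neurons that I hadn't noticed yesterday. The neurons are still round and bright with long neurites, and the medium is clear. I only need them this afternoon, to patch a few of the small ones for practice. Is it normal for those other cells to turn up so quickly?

Yes, that's completely normal. They are almost certainly Schwann cells and satellite glia, along with some fibroblasts, which all come through the dissociation with the neurons. At first they are small and rounded or tucked against the cell bodies, and over the next day or two they spread, migrate and divide, so they seem to appear overnight. Bright neurons with long neurites in clear medium mean the culture is healthy, and it needs no treatment before this afternoon.

A few things will make the patching easier:

- Choose smooth, phase-bright neurons about 15 to 25 µm across with a crisp outline. Pass over any with a flat cell draped across them, since a thin glial covering is a common reason for failing to seal.
- Take one coverslip at a time, rinse it well in external solution to remove serum, and replace it after about an hour.
- Use pipettes of about 3 to 5 MΩ and keep light positive pressure on until you see a dimple. Then release it, apply gentle suction and hold near -60 mV while the seal forms.
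- Expect imperfect voltage clamp of sodium currents, because those long neurites spoil the space clamp. Sealing, breaking in and recording action potentials in current clamp will all be fine. A healthy cell usually rests around -50 to -65 mV.

If you later want cleaner voltage clamp, record within 24 hours of plating. For cultures you plan to keep for a week, a few micromolar cytosine arabinoside from the day after plating will hold the dividing cells back.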